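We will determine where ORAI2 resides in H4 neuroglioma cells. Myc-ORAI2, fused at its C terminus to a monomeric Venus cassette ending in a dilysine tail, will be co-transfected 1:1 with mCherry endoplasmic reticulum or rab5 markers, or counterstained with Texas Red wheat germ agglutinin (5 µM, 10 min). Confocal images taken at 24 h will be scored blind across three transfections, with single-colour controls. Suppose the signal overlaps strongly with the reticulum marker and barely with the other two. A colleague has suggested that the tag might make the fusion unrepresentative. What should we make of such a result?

The detail that matters is the dilysine tail. Two lysines in a KKXX or KXKXX arrangement at the extreme cytosolic C terminus of a membrane protein bind the COPI coat, which returns the protein from the Golgi to the endoplasmic reticulum. ORAI2 crosses the membrane four times and has both ends in the cytosol, so this fusion places the tail exactly where it can work, on every tagged subunit of the channel.

The colleague's concern is therefore well founded. Venus alone is often tolerated, and its monomeric form limits artificial clustering, but this cassette adds a sorting signal for the very compartment in which we see the protein. Even if native ORAI2 travels efficiently to the plasma membrane, as expected for an ORAI channel, the fusion would probably overlap strongly with the reticulum marker and barely with wheat germ agglutinin or rab5. Blind scoring, three transfections and single-colour controls establish that the overlap is real, but cannot tell us why the protein is there.

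We will read the result as showing where this construct resides, and draw no conclusion from it about native ORAI2. In particular, weak surface and early endosome signals would not show that the native protein is absent from those sites.

To answer the original question, we will remake the fusion with the tail deleted or its lysines changed to serines, and image it beside the present version. We will keep expression low, since excess membrane protein can also accumulate in the reticulum, and compare it with Myc-ORAI2 lacking Venus or, preferably, endogenous ORAI2 detected with a knockout-validated antibody. If the signal moves to the surface or endosomes, the tail caused the original pattern. Only if reticulum localization persists without the tail, at near-native expression, will we attribute it to ORAI2 itself.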